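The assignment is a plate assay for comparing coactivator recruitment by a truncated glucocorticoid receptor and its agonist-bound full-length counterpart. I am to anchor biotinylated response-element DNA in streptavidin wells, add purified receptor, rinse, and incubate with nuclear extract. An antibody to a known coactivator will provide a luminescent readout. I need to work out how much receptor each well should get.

Most people would saturate the DNA with equal amounts of both receptors. But on DNA beads, the truncated androgen receptor ARv7 captures less coactivator at about four times its best input, even after free receptor is removed. My receptor and surface differ, so that is a reason to check my wells. A DNA-binding curve alone would not tell me.

I will take each form through the entire plate assay at zero, a quarter, one and four times my provisional amount, with DNA, extract, timing and washes fixed. Parallel wells will measure coactivator and receptor remaining at the end. I will widen the range if either end is still improving, and repeat any downturn with a second preparation.

For the comparison, I will record absolute signal as well as background-subtracted signal divided by retained receptor, and follow up differences in cells. Separate optimization is practical, though not demonstrated to be more accurate than equal loading. The first plate goes to this series, and each form then gets its own peak or lowest plateau amount.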